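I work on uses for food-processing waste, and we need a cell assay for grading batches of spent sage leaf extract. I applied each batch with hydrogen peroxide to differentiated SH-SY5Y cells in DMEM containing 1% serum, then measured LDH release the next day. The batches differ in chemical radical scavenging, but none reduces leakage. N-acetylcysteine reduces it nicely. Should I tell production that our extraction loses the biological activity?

Hold that message, because your medium may conceal protection. N-acetylcysteine works in DMEM and Neurobasal alike, so it cannot exclude this.

Transfer cells to serum-free Neurobasal-A with 0.4% antioxidant-free B27 a day before dosing, keeping a DMEM set alongside. Titrate peroxide to equal damage, expecting Neurobasal to need less. Add closely spaced, nontoxic extract dilutions simultaneously with peroxide, including 5 µM carnosic acid as a reference. Read LDH and WST-1 after 24 hours, with cell-free controls. The evidence rests on one pure compound, so let this comparison decide which medium suits your extracts.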